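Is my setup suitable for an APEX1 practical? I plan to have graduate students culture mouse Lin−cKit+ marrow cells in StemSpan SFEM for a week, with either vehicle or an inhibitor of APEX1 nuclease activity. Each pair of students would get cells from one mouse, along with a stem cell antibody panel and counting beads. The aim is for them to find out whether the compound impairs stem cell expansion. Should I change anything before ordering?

Your setup is suitable, and the deciding detail is that you are inhibiting the nuclease. That impairs mouse stem cell expansion in both SFEM and polyvinyl alcohol (PVA) medium, so your students can see the defect in the medium you have chosen.

You may hear that APEX1 experiments need PVA. That advice concerns the redox inhibitors E3330 and APX2009, which cut phenotypic stem cell yield by about half in PVA while leaving it apparently intact in SFEM. More generally, a compound that does nothing to mouse stem cells in SFEM deserves a PVA retest before anyone dismisses its target. A defect that already shows in SFEM needs no second medium to reveal it.

Have each pair seed equal numbers of cells into vehicle and inhibitor wells and maintain the compound at every feed. On days 3 and 7, they should use the beads to calculate absolute Lin−Sca-1+cKit+CD150+CD48− numbers, then divide the inhibitor count by the vehicle count. Pool those ratios across the class, with each mouse as one replicate. Go ahead and order the SFEM.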